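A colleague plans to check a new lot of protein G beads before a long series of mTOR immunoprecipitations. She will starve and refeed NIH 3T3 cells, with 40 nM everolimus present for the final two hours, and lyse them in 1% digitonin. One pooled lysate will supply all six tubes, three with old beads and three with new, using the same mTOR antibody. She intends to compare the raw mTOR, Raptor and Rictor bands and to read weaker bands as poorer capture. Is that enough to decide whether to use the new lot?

Yes, her plan is sound. A weak Rictor band can mislead when drug-treated cells are compared with vehicle-treated cells. In starved, refed 3T3 cells lysed in digitonin, two hours of everolimus lowers the Rictor as well as the Raptor recovered with mTOR, so a good pull-down can look like a failed one. That comparison calls for dividing each partner by precipitated mTOR.

Here, however, every tube draws on one lysate. Whatever everolimus does to the complexes, it does equally for both bead lots, and a consistent difference between the lots reflects the beads. Dividing by precipitated mTOR would cancel the very difference in yield that she wants to see. She should proceed as follows.

1. Clear the pooled lysate, mix it well, save some as input, and divide the rest into six equal portions.
2. Add the same amount of antibody to each portion, followed by equal settled volumes of old or new beads.
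3. Incubate and wash all six together, alternating between lots so that neither spends longer in wash buffer.
4. Elute in equal volumes, and load equal fractions on one gel beside the input.
5. Blot for mTOR, Raptor and Rictor, and measure the background-subtracted bands within the linear range of detection.
6. For each protein, divide the mean signal from the new beads by the mean signal from the old beads. The mTOR band gives the most direct measure of capture, while the partners show whether there is enough material for her later blots.

If the new lot gives consistently weaker bands, beyond the scatter among replicate tubes, she should titrate it or request a replacement. If it matches or exceeds the old lot, she should use it for the whole series.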